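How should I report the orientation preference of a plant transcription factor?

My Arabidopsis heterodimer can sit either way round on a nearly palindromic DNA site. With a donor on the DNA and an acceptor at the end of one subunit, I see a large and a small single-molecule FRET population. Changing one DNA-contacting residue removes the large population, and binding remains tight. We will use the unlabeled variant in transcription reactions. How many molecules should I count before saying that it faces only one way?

Best answer: No number of molecules will settle this, because every one you count carries both the substitution and the dyes. A dye has different neighbors in each orientation and can destabilize just one, even from the end of a subunit. Add a mild mutation and that peak may disappear, although the orientation remains the majority without dye. Your two wild-type peaks show only that both survive labeling, and the other orientation can account for the tight binding.

The decisive experiment is to compare the variant itself, with and without dyes, by an independent method.

1. Model both dyes in both orientations. Prefer sites clear of either interface and of the changed residue.
2. Establish a readout that needs no fluorescence. Single-molecule pulling will serve if the orientations differ mechanically, which you must check for your complex. Tether at defined sites and keep only traces showing a known marker unfolding on each partner.
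3. Classify whole traces, since a strong complex can break at low force after a stabilizing domain unfolds. Fractions should hold across pulling speeds, and mutations against opposite orientations should move them oppositely.
4. Compare wild-type fractions with your FRET values. If FRET underrepresents an orientation, expect it to flatter mutations against that orientation.
5. Run labeled and unlabeled variant complexes in the new assay, ideally with both forms of wild type. Dye and mutation effects need not add, so wild type cannot stand in for the variant.
6. Convert each fraction f to odds, f/(1−f). Labeled odds divided by unlabeled odds give the dye bias. Unlabeled variant odds divided by unlabeled wild-type odds give the mutation's effect.
7. Report the unlabeled variant's fraction, and move the dye as a further check.

Brief contacts in pulling may reflect association rates, so vary the contact time if your reactions incubate for long. For now, the fraction could be anywhere from near zero to nearly wild type.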